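Depleting fetal bovine serum of extracellular vesicles by 100 kDa ultrafiltration also strips out nearly 90% of its protein, because the membrane holds protein back along with the particles. Human adipose stem cells grow poorly in 5% ultrafiltered serum and yield fewer particles than in serum depleted with polyethylene glycol (PEG). PEG removes about as many serum particles, roughly 95%, while leaving about four times as much protein and preserving growth. Be alert whenever you culture cells in filter-depleted serum, especially if you chose it by particle count alone.

Do not count on 10% serum to compensate. Although adipose stem cells have been grown successfully in 10% ultrafiltered serum, umbilical cord stem cells grow more slowly in it and have weaker immunomodulatory activity, while their viability and surface markers stay normal. A B-cell line also gives lower metabolic readings in 10% serum filtered at 100 kDa than at 300 kDa.

Loss of growth factors is a likely reason for the slow growth, since ultrafiltration halves the serum's TGFβ activity. Loss of other large components, such as attachment factors, could also explain it.

Use PEG precipitation instead. Add 25 mL of 50% w/v PEG 6000 to 100 mL of serum, giving 10% PEG. Incubate overnight at 4°C and centrifuge at 1,500 × g for 30 minutes. Keep the supernatant, sterile-filter it and add it to medium at 5%. This medium contains 4% original serum and up to 0.5% PEG, so account for the dilution in comparisons.

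This medium supports five days of adipose stem cell growth, later bone differentiation and the harvest of bioactive vesicle preparations. Like other depleted sera, it slightly lowers the cartilage marker Col2a. Other cell types, sera and serum concentrations need their own check. Do not assume that residual PEG leaves vesicle formation, cargo and uptake unchanged, and include a PEG-only control in functional assays.

For each serum lot, grow your cells in untreated, currently used and PEG-treated serum at your actual concentration and collection time. Count the cells, since viability alone misses slowed growth, and compare particle counts in conditioned and matching cell-free media.

Ultracentrifuged serum preserves growth at both 5% and 10%, but contains about four times as many background particles as PEG-treated serum. Choose PEG-treated serum as long as it preserves your cells' growth and PEG alone leaves your assay unchanged. Otherwise, dilute serum to 25% and ultracentrifuge it at 120,000 × g for 18 hours.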